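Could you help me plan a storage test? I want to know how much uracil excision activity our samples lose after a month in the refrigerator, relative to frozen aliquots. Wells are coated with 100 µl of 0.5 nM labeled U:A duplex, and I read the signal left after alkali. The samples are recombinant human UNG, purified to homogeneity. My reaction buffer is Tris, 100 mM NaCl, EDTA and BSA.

Your samples contain only purified UNG, so your buffer is fine. Competitor DNA matters when crude nuclear extract brings in other proteins that can cover a scarce immobilized substrate, and your preparation has none of those. More enzyme should simply give more cleavage until the plateau.

Run serial dilutions of both stocks on one plate. Fit the frozen stock's retained signal to y = A·exp(−Bx) + C, then convert refrigerated readings using x = −ln[(y − C)/A]/B, avoiding the plateau. The activity ratio at equal protein is the fraction that survived storage.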